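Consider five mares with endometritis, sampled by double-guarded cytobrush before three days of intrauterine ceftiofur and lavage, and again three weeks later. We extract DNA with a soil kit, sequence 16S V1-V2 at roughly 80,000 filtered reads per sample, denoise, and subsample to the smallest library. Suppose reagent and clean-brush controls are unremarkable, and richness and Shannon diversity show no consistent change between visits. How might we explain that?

Sequencing of this kind reports the relative proportions of amplifiable 16S genes on the brush. Richness counts the sequence types, and Shannon diversity adds how evenly they are represented. Neither measures bacterial load or records which organisms are present, so a community could shrink greatly or exchange most of its members and keep the same scores.

Insufficient depth could in principle hide a change among rare organisms. At roughly 80,000 reads, however, a taxon at 0.01% yields about eight reads, and anything much rarer contributes very little to Shannon diversity. A low-biomass uterine sample is more likely to be limited by template than by reads. Depth would matter only if the smallest library were drastically below the rest, which the read counts and rarefaction curves will show.

Background DNA could also make both visits look alike. Reagent contamination would have to supply a substantial share of the sequences, and the unremarkable reagent and brush controls argue against that, while double guarding limits vaginal carryover. DNA from killed bacteria is unlikely to dominate after lavage and three weeks of uterine clearance.

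If treatment had no lasting effect on diversity, each mare would simply drift up or down with sampling and cycle stage, as supposed here. Three weeks is about one oestrous cycle, ample time for survivors to regrow or for bacteria to enter through the cervix.

The likeliest explanation is therefore that there is no large, consistent diversity change at three weeks, with any early disturbance having faded and individual mares responding differently. Five mares could easily conceal a modest shift, and the result implies neither cure nor treatment failure. The useful next steps are to compare composition within each mare, follow the suspected pathogens, and relate these to 16S qPCR load, culture and cytology. A sample taken shortly after treatment would test for a transient effect.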